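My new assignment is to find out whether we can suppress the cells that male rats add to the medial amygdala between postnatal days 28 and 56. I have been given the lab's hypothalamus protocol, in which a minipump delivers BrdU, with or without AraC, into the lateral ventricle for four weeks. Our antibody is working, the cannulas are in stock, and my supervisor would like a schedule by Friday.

The recipe was built for tissue beside a ventricle, and my target is far to the side. Ventricular BrdU and AraC appear neither to label nor to reduce new cells in the medial amygdala, even over a month, probably because they are cleared first. If I copy the protocol, I could get nearly blank controls and have nothing to compare. That expectation comes from qualitative evidence with no distance cutoff, so I will test it. Since I do not know where these progenitors divide, I will assume for now that the pump misses them.

First, BrdU comes out of the pump. Both groups will get it intraperitoneally once daily throughout the window. The customary range is 50–200 mg/kg, though no dose is established for this purpose. I want the lowest one that gives reliable counts without slowing growth. Injections catch only some divisions, so my counts will be relative.

Second, and most important, I have to test AraC separately, because better labeling does nothing to carry the inhibitor farther. Before the main experiment, I will run ventricular AraC against vehicle, with injected BrdU in every rat.

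Third, I will count the medial amygdala and, as a positive control, the anteroventral periventricular nucleus. For each, I will calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count).

Fourth, I will let that pattern decide. If both regions drop, we proceed. If neither drops, I check delivery and dose. If only the control region drops, as I expect, the pump works but probably misses my progenitors. We would then need local infusion, with its own validation, or a different target.

Friday's schedule will put this pilot first. Until I have shown knockdown in the amygdala itself, normal behavior in treated rats would tell me nothing about its new cells.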